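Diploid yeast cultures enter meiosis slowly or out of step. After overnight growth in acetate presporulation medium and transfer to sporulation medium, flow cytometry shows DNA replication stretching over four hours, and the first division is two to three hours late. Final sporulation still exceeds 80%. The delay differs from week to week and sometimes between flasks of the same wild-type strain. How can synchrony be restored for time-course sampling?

Your best bet is to tighten up the presporulation culture. Drawn-out replication with good final sporulation usually means that healthy cells are entering meiosis at different times because they weren't uniformly in G1 at transfer. I'd work through the following, assuming an SK1 background.

1. Standardize the pregrowth. Grow a fresh colony in YPD for 24 hours, dilute to an OD600 of about 0.25 to 0.3 in buffered acetate medium such as BYTA, and grow for 16 to 18 hours at 30°C. Set up two or three dilutions and take one with at least 80 to 90% unbudded cells, then reuse that density and timing.
2. Increase aeration, the likeliest reason for differences between parallel flasks. Acetate must be respired, so fill identical, loosely capped flasks to no more than a tenth of their volume and shake at 250 to 300 rpm in both media. Keep sampling stops brief.
3. Make the transfer quick. Wash once in prewarmed sporulation medium, resuspend at an OD600 of about 1.9, and have the cells shaking again within about ten minutes.
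4. Remove weekly variables. Revive cells from the freezer on glycerol plates to exclude petites, keep to the same lots of medium ingredients, make presporulation medium fresh, check the pH and rinse all detergent from the flasks.

The quickest diagnosis is in your existing time-zero flow profiles. A larger 4C peak in the bad runs implicates pregrowth. If they all show a clean G1 peak, split one preculture between your usual flask and a baffled one with half the fill. Faster replication in the second points to aeration. A good SK1 culture largely finishes replication by three to four hours and begins dividing at around five.

If you need tighter timing, inducing IME1 and IME4 from the CUP1 promoter synchronizes entry, while estradiol-induced NDT80 release is better for the divisions. W303 and S288C are inherently slower and less synchronous, so with those, consider moving to SK1.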